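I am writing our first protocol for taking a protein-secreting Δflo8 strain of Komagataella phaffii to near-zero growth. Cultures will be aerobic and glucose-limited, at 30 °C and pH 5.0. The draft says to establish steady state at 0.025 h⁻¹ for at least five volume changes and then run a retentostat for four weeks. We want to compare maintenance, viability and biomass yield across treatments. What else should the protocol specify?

Above all, it should say when the chemostat ends. “At least five volume changes” permits anything from a little over eight days onward, and it describes only the replacement of medium. In your strain and conditions, going from 12 chemostat days to 18 nearly doubles the glucose needed for maintenance in the retentostat. Viability and biomass yield go down too. Both schedules would comply with your draft.

Write in the following steps:

1. Before inoculation, set the switch for about 12 days after the chemostat begins. That is 0.025 h⁻¹ × 288 h, or 7.2 volume changes.
2. Have filters, medium and staff ready for that date. Even a delay of about five doublings, which is all that six days adds, carries the penalty.
3. Confirm steady state in the run-up, and switch as scheduled. Steady readings are no reason to think a further wait is safe.
4. Apply the same duration to every treatment and control, so that culture history cannot pose as a treatment effect. Keep the time limit as well, since holding everything for 18 days leaves everything with high maintenance.
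5. Record the actual duration, and analyze delayed runs on their own.
6. During retention, measure dry weight and viability, and fit maintenance from the build-up of viable biomass.

You may ask whether this is certain to work. For this strain under these conditions, a switch at about 12 days is a dependable choice, with viability staying high through four weeks of retentostat. Matching durations also reliably takes unequal chemostat time out of your comparisons. What I cannot promise is that day 12 is the best possible day, as no optimum or cutoff is established, or that it will give you more secreted protein. Your measurements need neither promise, so replace the open-ended sentence with a day-12 switch for all runs.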